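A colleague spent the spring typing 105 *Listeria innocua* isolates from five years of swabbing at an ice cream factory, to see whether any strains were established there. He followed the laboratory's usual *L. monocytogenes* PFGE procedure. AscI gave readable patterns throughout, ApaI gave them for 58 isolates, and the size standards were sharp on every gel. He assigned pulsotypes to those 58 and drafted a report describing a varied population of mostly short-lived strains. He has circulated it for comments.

The conclusion is premature, because the 47 omitted isolates may not be a random sample. Two-enzyme typing is appropriate where both enzymes work, but some *L. innocua* clones yield patterns only with AscI. If the factory's principal resident is one of them, his rule removed every appearance of it. That would produce just the varied, transient population he describes.

The essential revision is to analyse all 105 by AscI, grouping indistinguishable patterns after Dice and UPGMA clustering at 1.5% position tolerance. He should then lay out the ApaI failures by group and by run. Concentration in certain groups across runs would suggest a property of those strains, whereas concentration in certain runs would suggest a laboratory fault. Too few factories have been examined to supply an expected failure rate.

His sharp standards were digested with XbaI and do not vouch for ApaI. Each failed isolate needs one repeat from a freshly made plug, accompanied by a known ApaI-cutting control. He should correct the run if that control fails, and question the plug if both digests fail. Otherwise, renewed ApaI failure should be accepted without further repeats.

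Such isolates stay in the report, with a pulsotype consisting of the AscI pattern and "ApaI non-typeable". The database must distinguish this from "not tested" and carry these entries through combined comparisons. Any typeable isolate sharing their AscI pattern should be flagged as possibly related.

Because a common failure is no proof of common identity, early and late representatives need checking. Agreement by multilocus sequence typing is supportive, although it may separate strains less well than AscI. Whole genomes would resolve them more finely.

He can then apply a threshold chosen in advance, for example recurrence in the factory across at least six months. The report should indicate which calls rely on AscI only and acknowledge that repeated entry with ingredients also causes recurrence. Before recirculating it, he should compare his residents with those found by AscI alone and justify each one lost.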